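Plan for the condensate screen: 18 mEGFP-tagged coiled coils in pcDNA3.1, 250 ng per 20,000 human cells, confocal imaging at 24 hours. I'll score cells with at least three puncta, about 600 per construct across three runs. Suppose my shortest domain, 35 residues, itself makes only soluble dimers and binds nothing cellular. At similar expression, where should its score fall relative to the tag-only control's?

If this domain ended up wrongly scored as positive while your tag-only wells looked clean, the cause would have to be something that free mEGFP never experiences. The obvious candidate is being paired. A coiled-coil dimer carries two tags, and if those stuck to tags on other dimers, they could build larger assemblies that the control would miss.

For that to happen, tag-to-tag binding would need to be appreciable at cellular concentrations. However, mEGFP carries A206K, which disrupts the GFP dimer interface and pushes the dissociation constant to roughly tens of millimolar. Transient expression gives you roughly micromolar to tens of micromolar protein, around a thousandfold lower or more. Two tags per particle offer too little avidity to close that gap, and would tend to give closed pairs or short chains instead of a branched network. Weak tag contacts might modestly shift the threshold of a high-order oligomer already close to condensing, but a soluble dimer with no cellular partners is far from that.

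The control could also miss a difference in how the two proteins appear under the microscope. Your dimer will be roughly 60–65 kDa against 27 kDa for the tag, so it may enter the nucleus more slowly. That could alter the balance of diffuse signal between compartments, but it would not create three discrete spots. Occasional specks in very bright or unhealthy cells should affect both constructs about equally at similar expression.

I would expect the 35-residue construct to look diffuse and score essentially the same as the tag-only control, at or near zero and probably no more than a few percent, depending on your spot threshold. Dimerisation alone does not provide the connectivity needed for condensation, and you can keep the tag and the plan as they are.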